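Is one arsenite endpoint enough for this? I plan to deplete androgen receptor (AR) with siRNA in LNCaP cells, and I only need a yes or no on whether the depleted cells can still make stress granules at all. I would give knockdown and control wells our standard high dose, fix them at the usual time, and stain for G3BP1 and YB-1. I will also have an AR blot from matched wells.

Yes, that is enough, because you are asking only whether the cells are capable of assembly. AR knockdown does not prevent granule formation, and a strong stimulus shows this directly.

You would need another design to ask whether AR affects how quickly granules appear. With enzalutamide and 20 µM arsenite, AR siRNA produces a lag at 30 to 60 minutes, and doses above about 100 µM hide it. Hiding a lag does no harm to your yes-or-no question, so you can skip the antagonist and the extra fixations.

Add unstressed wells for both groups, confirm depletion on your blot, and look for cytoplasmic foci containing both markers. Check that granules appear broadly across the knockdown culture, so that a few untransfected cells cannot account for them. The control wells will tell you whether the arsenite and staining worked.

Run it as planned. If the foci are there, write that AR-depleted cells remain able to form stress granules under high-dose arsenite, and make no claim about their speed.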